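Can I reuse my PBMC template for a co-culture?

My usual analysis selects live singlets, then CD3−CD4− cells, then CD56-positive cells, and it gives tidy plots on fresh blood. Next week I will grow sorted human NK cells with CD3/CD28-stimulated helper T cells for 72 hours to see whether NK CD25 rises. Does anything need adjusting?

Yes, change how you recognise NK cells. In this mixture, anywhere from several percent to over a third may acquire CD3, and many can turn CD4-dim. Your template would throw them away, probably favouring cells that never met a T cell.

Mark the sorted NK cells with CFSE before they join the T cells. After the live singlet gate, select on CFSE, check CD56, and delete the CD3/CD4 exclusion for all wells. Evidence for that range is thin, so report the share of labelled cells your old template rejects for each donor.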